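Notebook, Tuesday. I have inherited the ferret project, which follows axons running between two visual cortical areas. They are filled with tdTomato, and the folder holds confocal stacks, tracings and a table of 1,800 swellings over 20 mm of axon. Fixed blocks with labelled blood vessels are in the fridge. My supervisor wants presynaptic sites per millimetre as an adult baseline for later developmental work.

A fill shows where an axon has volume. Some of my swellings could therefore be mitochondria or empty thickenings, while real synapses could sit unseen between them. Recounting won't fix that, and keeping only large swellings won't guarantee synapses. So far I have 90 varicosities per millimetre.

I need two numbers: p, the fraction of swellings that are synaptic, and s, the fraction of presynaptic sites seen optically. Could I look them up? Findings vary even in mice, without a settled explanation in pathway or method. I have to check these ferret axons directly.

1. I'll image axons and vessels by confocal, then obtain volume electron microscopy (EM) of that tissue, covering at least 40–50 µm in every direction.
2. I'll fit an affine registration to the vessel branch points.
3. At a labelled axon's predicted location, I'll trace all EM axons crossing a 5 µm box and drop those wandering over 5 µm from its route. About 40 µm should leave one candidate, though parallel bundles may take longer.
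4. I'll confirm it against independently marked swelling positions, then use those as landmarks for its neighbours. I'll also check the optical tracings, since errors can be common even with sparse labelling.
5. I'll score each optical swelling for synaptic specializations to get p, then search all the intervening shaft to get s. This matters most, because inspecting swellings alone could only lower my estimate.
6. I'll calculate 90 × p / s, carrying uncertainty in both fractions and resampling axons or animals.

If we get no EM time, I'll hand over the raw density with a sensitivity range. Assuming p from 0.5 to 1 and s from 0.7 to 1 gives 45 to about 130 sites per millimetre, and I'll label those bounds as assumptions. I also won't presume that an adult calibration transfers to the younger ferrets.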